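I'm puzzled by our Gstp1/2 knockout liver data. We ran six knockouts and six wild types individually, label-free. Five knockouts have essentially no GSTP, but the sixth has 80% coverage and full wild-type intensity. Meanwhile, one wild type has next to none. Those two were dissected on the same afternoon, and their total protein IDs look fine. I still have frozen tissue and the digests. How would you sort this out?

Those two samples were almost certainly swapped. A reciprocal mismatch in animals dissected together points to labelling, and neither carryover nor peptides shared with other GSTs would give 80% coverage at full intensity.

I'd find where it happened in this order:

1. Check the raw file names, injection queue and vial positions against the dissection and cage records. If the animals differ in sex, markers such as major urinary proteins may help identify them.
2. Genotype both frozen livers by PCR for the wild-type and knockout alleles, with known controls. Include ear or tail clips if you kept them.
3. Reinject both digests from their original tubes, running the GSTP-negative one first, with blanks between.

If reinjection reverses the result, the mistake was in the vials or queue. If the digests repeat but the livers match their labels, it happened during preparation, so redigest those two. If the liver genotypes are reversed too, the tissues or animals were mislabelled, and the clips will show whether the original genotyping was right. Should anything remain ambiguous, blot fresh lysates for GSTP.

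Relabel once you have independent confirmation, and document the correction. If you can't establish identity, exclude both, since five per group is still workable. Check any other organs collected that afternoon, because they may carry the same swap.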